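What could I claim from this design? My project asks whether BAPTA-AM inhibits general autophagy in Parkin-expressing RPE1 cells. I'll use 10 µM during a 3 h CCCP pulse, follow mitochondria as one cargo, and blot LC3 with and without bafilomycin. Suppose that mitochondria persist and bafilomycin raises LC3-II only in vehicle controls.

Best answer: This resembles a familiar attribution error, in which a drug slows shared machinery and one specialised pathway takes the blame. At 10 µM, BAPTA-AM suppresses autophagic flux in these cells, so retained mitochondria can't demonstrate a mitophagy-specific Ca²⁺ requirement. People making that claim need a dose that spares flux, usually 5 µM.

The error requires general autophagy to be a bystander, however, and you have made it the subject. Choosing a dose that spared it would discard the effect you want to study. Stay at 10 µM, subtract LC3-II without bafilomycin from LC3-II with it, and compare with vehicle. Your supposed result would show that BAPTA-AM inhibits autophagic flux, with mitochondrial retention as a consistent consequence.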